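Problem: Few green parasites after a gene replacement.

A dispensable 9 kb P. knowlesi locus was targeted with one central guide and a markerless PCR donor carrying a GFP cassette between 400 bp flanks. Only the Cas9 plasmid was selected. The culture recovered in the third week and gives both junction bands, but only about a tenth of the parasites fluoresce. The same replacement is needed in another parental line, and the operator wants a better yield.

Likely cause: The arms are short for their position, about 4.5 kb from the break. Although 400 bp works well beside a cut, length matters much more at this distance.

Remedy: Keep the guide and extend both arms to at least 800 bp. Expect roughly half the recovered parasites to be edited. A second guide is usually needless work, because editing declines gradually with distance in this species, probably because cut parasites lack canonical end joining and mostly die unless they use the donor.

Fuse the arms to the cassette one at a time with nested primers, switching to a plasmid donor above about 6 kb. Allow two to three weeks for recovery, then count the fluorescent fraction, p. Screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of a positive. That is five at one half, or 29 for the existing culture. Confirm both junctions and loss of the gene.

Limits: These yields have little evidence behind them, so rely on your own count. Distances beyond 5 kb are untested.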